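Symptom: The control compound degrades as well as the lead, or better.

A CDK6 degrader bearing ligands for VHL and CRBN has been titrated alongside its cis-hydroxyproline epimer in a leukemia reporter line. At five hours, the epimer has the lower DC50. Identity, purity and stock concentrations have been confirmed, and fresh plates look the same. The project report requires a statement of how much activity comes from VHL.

A cellular degradation curve reflects both how well a compound works and how much of it is available inside. An epimer can accumulate more than its parent, so its intact CRBN arm may outperform a parent that draws heavily on VHL.

Main action: Assay the lead itself in matched wild-type and VHL-knockout reporter cells, recording a time course at each dose. Judge VHL by the loss of potency and maximal rate. Confirm any shift in another clone.

Exposure check: Determine CRBN tracer IC50s for both compounds in living cells and lysates, at times spanning the five-hour readout. Divide each live value by its lysate value. A lower quotient for the epimer, with unchanged lysate binding, suggests greater availability. This behavior has little documentation, so do not assume its size or direction.

Cross-check: Put both compounds on the VHL knockout, where each has only CRBN. If the epimer still wins, its advantage is independent of VHL and also distorts the original comparison.

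Reporting: Enter the contribution as unresolved until the knockout data are available.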